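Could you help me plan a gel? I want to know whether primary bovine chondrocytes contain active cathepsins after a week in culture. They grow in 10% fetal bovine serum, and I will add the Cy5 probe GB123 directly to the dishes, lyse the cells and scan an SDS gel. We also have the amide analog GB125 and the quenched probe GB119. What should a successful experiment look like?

The usual approach is to demand an empty GB125 lane, but that could make you reject a good experiment. These non-quenched probes label serum albumin without needing a warhead, and the signal survives SDS-PAGE. Expect a strong band near 66 kDa with both GB123 and GB125, but only a weak one with GB119.

Run each probe with and without JPM-OEt pretreatment, and scan the entire gel. Count only bands that the inhibitor suppresses and GB125 leaves unlabeled, usually at 24–35 kDa. The evidence covers one probe family, so confirm the pattern in your chondrocytes.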